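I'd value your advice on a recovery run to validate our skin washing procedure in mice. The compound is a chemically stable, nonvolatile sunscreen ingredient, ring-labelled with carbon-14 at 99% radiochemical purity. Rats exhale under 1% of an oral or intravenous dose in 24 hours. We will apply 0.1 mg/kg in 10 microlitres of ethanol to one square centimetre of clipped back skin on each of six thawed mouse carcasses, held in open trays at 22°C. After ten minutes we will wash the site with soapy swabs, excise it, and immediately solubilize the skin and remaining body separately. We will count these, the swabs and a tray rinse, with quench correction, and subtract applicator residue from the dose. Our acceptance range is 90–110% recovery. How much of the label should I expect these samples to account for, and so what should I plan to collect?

The main way a carbon-14 balance falls short in an open system is by losing label to the air, so that possibility decides whether you need more equipment. Exhaled carbon dioxide is already a minor route in living rats. Species and dosing route might make that a loose guide for live mice, but your carcasses have no breathing or circulation. Residual enzymes and microbes will not appreciably break down a stable ring in ten minutes at 22°C.

Evaporation from the skin is a separate matter, on which the rat data say nothing. A 25 gram mouse receives only about 2.5 micrograms, and a film that thin can lose a noticeable fraction of a slightly volatile substance over hours on warm skin. Your compound is nonvolatile, however, the skin is cool, and the exposure is brief. The ethanol will evaporate and leave it behind. Even if all the radiochemical impurity left too, you would lose only 1%.

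Everywhere else the dose can reasonably go is on your list. Material that washes off is in the swabs, material that binds or penetrates is in the skin or body, and runoff is on the surrounding fur or the tray. Whatever stays in the applicator is subtracted. Freezing and thawing may make the skin more permeable, which would shift label from swabs to tissue without changing the sum, although the washed-off fraction could differ in live animals. Soap and coloured digests reduce counting efficiency, but your quench correction addresses that.

I would expect these samples to account for essentially the whole dose, probably 95 to 100% on average, with individual carcasses scattering a few points further through pipetting and counting error. Most should be in the swabs, though I am much less sure of that split than of the total meeting your 90 to 110% range. Collect the swabs, skin site, remaining body and tray rinse, and measure the applicator residue, just as you planned. This run needs no vapour or carbon dioxide traps.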